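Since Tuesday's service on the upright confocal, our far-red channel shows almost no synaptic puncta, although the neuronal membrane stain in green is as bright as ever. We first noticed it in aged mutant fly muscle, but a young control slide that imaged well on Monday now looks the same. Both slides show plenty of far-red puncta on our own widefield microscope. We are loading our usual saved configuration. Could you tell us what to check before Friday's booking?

The fault is almost certainly in the confocal's far-red path, since Monday's good slide now fails there and both slides still work on the widefield. My best bet is that the service left the 633 or 640 nm laser disabled or misaligned, or changed the hardware settings your saved configuration relies on. There is no need to restain. Message the facility manager today, ask what was touched, and request 15 minutes on the instrument before Friday.

Using the young control, first check that the red laser is on, warmed up and enabled. Compare the live settings with the metadata from Monday's image, including laser power, dichroic, detector, gain, pinhole and emission window (roughly 650 to 720 nm for Alexa 647). Then build a fresh far-red channel from scratch. If that works, the old configuration is the problem and you can simply save a new one.

If it is still dark, scan with only the red laser and watch the transmitted light detector. A missing or very weak image points to the laser, shutter or fiber coupling, which the facility can confirm with a power meter at the objective. If the laser is getting through, open the pinhole from 1 Airy unit to its maximum. Some brightening is normal, but a dramatic return of puncta suggests misalignment. If that does little, send the emission to another detector, where recovery would implicate the original detector or its filter. Leave alignment and laser repairs to the engineer, and send matched before and after images to support a callback.

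Avoid compensating with high laser power on your experimental slides, and keep them dark at 4°C. If it isn't fixed by Friday, move to another confocal, or use widefield stacks with deconvolution if the puncta are well separated. Even after repair, intensities may differ from Monday's, so reimage controls alongside mutants and don't pool intensity measurements from before and after the service.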